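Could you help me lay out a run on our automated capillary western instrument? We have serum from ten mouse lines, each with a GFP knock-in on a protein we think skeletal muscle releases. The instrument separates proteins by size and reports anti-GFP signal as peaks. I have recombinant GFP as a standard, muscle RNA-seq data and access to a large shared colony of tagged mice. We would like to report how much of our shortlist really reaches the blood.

Add serum from at least five comparably tagged lines whose proteins are already known to circulate, and judge your shortlist against the fraction of those you detect. Recombinant GFP tests the instrument, but it never has to fold as a fusion, leave a cell or survive processing. Those hurdles, together with background, may hide half or more of true positives. That is a loose estimate from limited fly blotting, so measure it in your capillaries.

1. Search the colony for controls resembling your candidates in tag design and in their spread of size, abundance and processing. Take as many as you can, and avoid choosing only major serum proteins.

2. Use the same collection, dilution, antibody and settings throughout. Run untagged serum to identify background peaks and serum from an intracellular GFP mouse to gauge leakage.

3. Require a reproducible peak at the fusion's expected size, absent from untagged serum and above leakage. Record any other trace as "not detected, inconclusive."

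4. Divide the controls detected, k, by all controls run, n, including those with flat traces. This is your sensitivity, s, and 1 − s is your false-negative rate. If none appears, sort out the assay before going further.

5. Attach the 95% Wilson interval, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84). Three of six, for example, would give about 19–81%.

6. Report your confirmed count beside 10 × s, the yield expected from an entirely correct shortlist. Rough agreement is compatible with good candidates without confirming the unseen ones. A far lower yield suggests wrong candidates or more detectable controls.

7. Use a Mann–Whitney test to see whether transcript levels differ between lines with and without peaks. High expression alone is no reason to trust a flat trace.

For priority proteins that stay invisible, enrich the serum or overexpress the fusion in muscle. Success with overexpression means only that the protein can reach the blood.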